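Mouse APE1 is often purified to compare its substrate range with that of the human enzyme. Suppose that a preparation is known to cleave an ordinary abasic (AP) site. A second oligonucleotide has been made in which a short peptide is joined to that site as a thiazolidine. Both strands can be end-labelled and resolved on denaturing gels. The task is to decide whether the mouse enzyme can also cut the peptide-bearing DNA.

The answer can depend on the buffer. In standard AP endonuclease buffer, even micromolar human APE1 barely cuts such an adduct. Under nucleotide incision conditions, about 20 nM saturates a slow reaction. Magnesium matters most: 10 mM suppresses incision, whereas the higher pH only reduces it. These expectations rest on one short peptide adduct in one sequence, so establish them afresh for the mouse protein.

Prepare two buffers, one containing 20 mM HEPES-NaOH pH 7.5 and 10 mM MgCl2, and the other 30 mM HEPES-NaOH pH 6.8 and 0.1 mM MgCl2. Include 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA in each. Allow for EDTA from stocks, which can bind all the magnesium in the second.

For each 10 µl reaction, anneal 60 fmol of 5′-labelled strand with 200 fmol of complement at 4°C for ten minutes. Do this just before use, since duplex formation hastens reversion to an AP site.

Titrate enzyme from 0.1 to about 600 nM in both buffers at 30°C, sampling at 0, 5, 10, 20, 30 and 40 minutes. Once the rate plateaus, lengthen the incubation. Alongside, run AP and lesion-free duplexes, adduct in low magnesium without enzyme, and adduct with enzyme and 10 mM EDTA replacing magnesium.

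Resolve the samples by 20% urea-PAGE. Measure the adduct band as a fraction of lane signal, because contaminating AP DNA yields the same labelled product. Plot ln(fraction remaining) against time, fitting distinct phases separately. The slope is −k, and the half-life is 0.693/k.

Repeat with a 3′ label. Direct incision leaves the peptide on the downstream fragment, which runs more slowly than the AP product. This also distinguishes incision from exonuclease pausing.

A substrate shows both this fragment and adduct loss beyond the controls. Resistance requires failure in both buffers, with excess enzyme and long incubation, while the AP control is cut. State the buffer with either verdict.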